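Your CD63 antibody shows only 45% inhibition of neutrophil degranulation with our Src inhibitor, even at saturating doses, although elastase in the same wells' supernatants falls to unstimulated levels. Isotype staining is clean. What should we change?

I'd keep the antibody and judge release by cargo, because both results may be right. CD63 also travels on other vesicles, so blocking tyrosine kinase signalling can stop granule release while much of the CD63 rise persists. That isn't certain for your inhibitor, so check the alternatives below, which a clean isotype doesn't exclude. Before running anything, confirm that you subtracted unstimulated median fluorescence when calculating inhibition, since omitting that alone can produce this plateau.

1. The elastase assay may be missing residual release. Released elastase binds to the cell surface, and antiproteases from serum or some albumin preparations can mask small amounts, so partial inhibition looks complete. Your compound could also inhibit the enzyme or quench the signal. Add it to supernatant from stimulated, untreated cells, where a drop shows interference. Use serum-free buffer and cross-check with an MPO ELISA.

2. The antibody may be reaching intracellular CD63. Neutrophils hold a large granule pool, so damaged or fixed cells can stain specifically while the isotype stays clean. Stain unfixed cells on ice for 20 to 30 minutes with a viability dye, wash, and only then fix. Gate on live singlets and exclude CD16-negative eosinophils.

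3. The baseline may not match. Cytochalasin, priming agents or high inhibitor doses can raise CD63 themselves, while kinase inhibition may lower resting CD63 and inflate apparent inhibition. For each treatment, include wells with everything except the final stimulus, at matched DMSO, and subtract those.

4. Adherent platelets may be contributing their own CD63. Add CD41 and see whether inhibition improves in CD41-negative neutrophils. If so, remove platelet-rich plasma early and add a slow wash at about 120 g.

You can separate these on one plate by running vehicle and a saturating dose, each with and without stimulus, using live staining with viability dye and CD41. Use the supernatants for the spike test and ELISA.

If MPO reaches baseline while CD63 persists, release is blocked and the staining needs no further work. Make MPO release your primary readout and report CD63 separately as mobilisation. The gap can vary with the pathway inhibited, so compare compounds on cargo too. If MPO also falls by only about half, the partial inhibition is probably real, as Src dependence varies with the stimulus. Confirm that with a second inhibitor such as PP2 at 10 µM.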